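Delete a gene with the mouse line Aldh1l1-CreERT2, and it is easy to blame every consequence on astrocytes, the brain cells it famously targets. But Schwann cells in tongue nerves also express Aldh1l1 and can be affected. A marker's specificity is known only as far as anyone has looked.

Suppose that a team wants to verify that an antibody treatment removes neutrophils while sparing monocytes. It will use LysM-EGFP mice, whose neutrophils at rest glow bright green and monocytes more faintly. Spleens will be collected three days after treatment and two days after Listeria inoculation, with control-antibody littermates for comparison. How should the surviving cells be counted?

Counting by glow would take an identifier beyond its tested range, where several cell types may answer to it. Infected spleen is this team's tongue nerve. Bright monocytes could make successful depletion look incomplete, while dim surviving neutrophils could pass as spared monocytes.

Indeed, established Listeria infection largely erases the brightness difference between these splenic cells. The team should count by surface proteins, using flow cytometry for CD11b, Ly6G and Ly6C, after making sure that the depleting antibody does not mask the stains. Neutrophils carry Ly6G and moderate Ly6C, whereas inflammatory monocytes lack Ly6G and have abundant Ly6C. Selective depletion should reduce the first count and preserve the second, however green the survivors are.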